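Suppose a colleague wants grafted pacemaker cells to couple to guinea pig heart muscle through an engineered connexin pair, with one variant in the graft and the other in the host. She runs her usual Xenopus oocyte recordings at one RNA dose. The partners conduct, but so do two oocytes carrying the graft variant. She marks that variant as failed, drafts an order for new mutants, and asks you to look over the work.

The order is premature. Her recording shows self-coupling in oocytes at one dose, and that can occur in a variant with no detectable self-coupling in mammalian cells. The evidence for such a mismatch is narrow and comes from outside the heart, so she needs to measure her own protein.

The main omission is a mammalian dose series spanning and exceeding the graft's intended expression. She should transfect separate HEK293FT populations with green-tagged or far-red-tagged constructs, beginning at 250 ng DNA, wait 16–18 hours, and co-plate them overconfluent on fibronectin for 20–24 hours. A negative counts only if the protein reaches the membrane.

Her flow cytometry score is 100 × dual-labelled cells / all labelled cells, without doublets, in six replicates. The panel should cover self, partner, Cx36, Cx43 and the heart's other connexins, including Cx40 and Cx45. Incompatible pairs supply a background of about 1–3%. Failed wild-type or partner controls mean that trafficking or the assay needs repair. Raised self-scores call for trying lower expression or redesigning.

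With self-scores at background, she should patch roughly ten pairs per condition in Cx43/Cx45 double-knockout HEK293FT cells, including Cx36 and keeping labelling and selection uniform across transfected groups. With both cells held at −45 mV, each in turn receives 200 ms steps from −160 to +70 mV while the other is recorded. A pair is coupled if its two baseline-subtracted currents average over 100 pA during the final 50 ms at +70 mV. Around one untransfected pair in five will qualify, so currents need comparing with that group by one-tailed rank-sum tests, corrected for false discovery rate.

Animals with each variant in both graft and host should then be compared with untreated and intended-pair animals. If only the intended pair couples and alters pacing, she can keep it at the tested levels. She should place the order if self-coupling persists in mammalian cells at the expression the graft requires.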